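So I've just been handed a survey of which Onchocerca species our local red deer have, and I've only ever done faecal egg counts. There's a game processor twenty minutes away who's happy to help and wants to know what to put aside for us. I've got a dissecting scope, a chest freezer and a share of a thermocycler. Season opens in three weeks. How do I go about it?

Ask for nodules from both the hide and the matching carcass before trimming, especially the back, flanks, rump and thighs. O. jakutensis nodules come away with the hide, while O. flexuosa tends to stay in the fascia of the back muscles, so hides alone can miss it. Also request lower legs with the skin on, including knee and hock joints, and brisket skin with its connective tissue, where other species lie without forming nodules.

Aim for 50 to 60 deer, including apparently clean ones. Have samples bagged by animal, surface and site, chilled, and labelled with date, origin, sex and age. Attend the first skinning yourself.

Tease worms out in saline under your scope, freezing whatever you can't examine within two days. Keep a piece of each in 95% ethanol for DNA and the rest in 70% for morphology.

Order a tissue extraction kit and published filarial cox1 primers now, then send products for Sanger sequencing. Always run blanks, and set up away from gels.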